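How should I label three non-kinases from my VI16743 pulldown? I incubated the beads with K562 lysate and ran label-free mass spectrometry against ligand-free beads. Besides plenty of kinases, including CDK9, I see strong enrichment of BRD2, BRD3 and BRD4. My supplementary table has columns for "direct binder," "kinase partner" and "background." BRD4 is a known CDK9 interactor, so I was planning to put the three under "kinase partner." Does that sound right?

Label all three "putative direct binder, probably through its bromodomains; indirect capture not excluded." Diverse kinase-inhibitor beads, including VI16743, enrich this trio, and bromodomain binding needs no obvious acetyl-lysine mimic. Your beads would catch CDK9 anyway, and BRD2 and BRD3 lack BRD4's CDK9-recruiting motif, so that partnership explains your result poorly.

For VI16743 the evidence is only enrichment, so run separate dose series of a BET bromodomain inhibitor and a selective CDK9 inhibitor. Displacement by the first, with retention while the second removes CDK9, supports direct binding.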